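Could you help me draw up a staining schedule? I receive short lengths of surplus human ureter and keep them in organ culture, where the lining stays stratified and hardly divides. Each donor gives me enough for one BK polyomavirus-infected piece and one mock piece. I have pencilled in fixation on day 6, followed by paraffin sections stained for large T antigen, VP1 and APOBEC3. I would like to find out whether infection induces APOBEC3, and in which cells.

Your epithelium is differentiated and hardly divides, which makes day 6 about two weeks too soon. Harvests in the first week suit proliferating cultures. In resting ureter, large T antigen and VP1 can be widespread even on day 14 with APOBEC3 barely detectable. The response becomes obvious when infected cells turn lytic and are pushed out of the surface, possibly through late interferon signalling. Your present schedule risks spending every donor on a false negative.

1. Move fixation of both pieces to about day 21. This matters more than anything else. Infected cells remain plentiful then, despite shedding. If a donor ever gives extra tissue, add a day 14 pair.
2. Stage the sections before interpreting them. You want nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface, with intact epithelium around them.
3. Cut several levels through each block, as one section can miss the foci.
4. Label APOBEC3 together with VP1 or large T antigen. Use both an APOBEC3A/B/G antibody and an APOBEC3A-specific one, with a positive staining control. Signal from only the broad antibody points towards APOBEC3B without proving it.
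5. Compare three groups with mock: infected cells, the antigen-negative cells beside them, and distant cells. Expect most positive cells to be neighbours, so counting only infected cells would understate the response.
6. Let the first donor guide the next. If you see viral protein without extrusion or APOBEC3, go later, provided the mock stays healthy. If the lining is mostly destroyed, go earlier. Believe a negative only when late foci are present and the staining control has worked.

The evidence for day 21 is limited and qualitative, and donor, dose or strain may shift it, which is why you should stage every block. Staining also cannot show that mutations have occurred or that antigen-negative neighbours are free of virus.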